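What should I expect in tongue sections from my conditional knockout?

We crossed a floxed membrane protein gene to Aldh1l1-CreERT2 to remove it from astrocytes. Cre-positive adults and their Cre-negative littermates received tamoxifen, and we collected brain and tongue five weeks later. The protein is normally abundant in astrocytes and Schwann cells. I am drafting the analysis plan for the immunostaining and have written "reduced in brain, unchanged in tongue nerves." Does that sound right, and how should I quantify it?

Your protein is made by Schwann cells, and this driver can reach them. Aldh1l1 is detectable in S100-positive Schwann cells of the tongue, so change your prediction to lower staining in the tongue nerves of Cre-positive mice. Those nerves cannot serve as an unrecombined control.

The evidence is narrow, resting on staining for one floxed protein and on marker overlap in tumor-bearing tissue. It does not settle the size of the drop or whether healthy tongue behaves identically, so check your own material.

1. Co-stain tongue for Aldh1l1 and S100. If you can, also count the fraction of SOX10-positive nerve cells that activate a Cre reporter, since endogenous Aldh1l1 does not guarantee transgene activity.

2. Establish which cells contribute to your signal. Anything in axons or vessels should remain. For planning, the fraction left is roughly 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell share, r is the fraction of those cells losing both alleles, t is time since deletion and h is protein half-life. Successful targeting can therefore give a partial loss, and a very stable protein may barely change in five weeks.

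3. Outline nerves with an independent marker. Finding them by your target's signal would discard the very bundles that lost it.

4. Measure background-subtracted intensity within the glial area, calculate one average per mouse, and compare with your tamoxifen-treated Cre-negative littermates.

5. If you see no difference, confirm induction in brain and test nerve for recombination before calling the Schwann cells spared.

Finally, any phenotype could come from astrocytes, ganglionic glia, Schwann cells or another Aldh1l1-expressing tissue such as liver. You will need a second driver or a local manipulation to assign it to astrocytes.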